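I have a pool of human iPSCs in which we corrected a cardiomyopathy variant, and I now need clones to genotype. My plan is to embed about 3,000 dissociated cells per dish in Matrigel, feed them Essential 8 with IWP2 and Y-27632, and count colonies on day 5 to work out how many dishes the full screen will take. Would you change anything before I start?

Colony counts reflect who survives seeding, and sparse human pluripotent cells embedded in albumin-free Essential 8 still die despite Y-27632. Seed yours with 1% (w/v) serum albumin together with 10 µM Y-27632, keeping IWP2 at 2 µM. That means 100 mg albumin per 10 mL, filter-sterilised. Use this medium both to suspend the cells and to cover the gel for the first 24 hours. Survival should be comparable to that with 10% CloneR. Results vary between laboratories, so try triplicate dishes with and without albumin before committing your edited pool.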